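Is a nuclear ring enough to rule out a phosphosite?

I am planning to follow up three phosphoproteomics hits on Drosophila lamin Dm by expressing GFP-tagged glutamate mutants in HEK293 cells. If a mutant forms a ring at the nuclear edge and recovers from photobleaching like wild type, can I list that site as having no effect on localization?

No. One phosphomimetic beside this lamin's nuclear localization signal forms rims in human cells and reportedly has normal mobility in fly cells. Yet disable its CaaX farnesylation motif and, in human cells, it is predominantly cytoplasmic while wild type still reaches the nucleus.

Express wild type and all three mutants with and without working CaaX in your one line. Score cytoplasmic signal as well as rings. Since disabling CaaX weakens rings itself, compare each mutant with the equivalent wild type at similar expression. List a site as having no detected effect only if it passes both comparisons.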